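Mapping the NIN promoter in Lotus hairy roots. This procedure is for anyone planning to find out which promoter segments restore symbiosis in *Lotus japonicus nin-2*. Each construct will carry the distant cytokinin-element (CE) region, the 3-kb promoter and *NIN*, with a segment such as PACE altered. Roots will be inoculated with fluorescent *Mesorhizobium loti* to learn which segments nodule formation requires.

Each nodule score reflects both the promoter mutation and the enhancer fragment cloned beside it.

1. Use the 5-kb CE region (472-bp core, 2,399 bp upstream, 2,231 bp downstream), because nodules then form despite mutated PACE. A 1-kb fragment also rescues, but mutating PACE then seems to eliminate nodules, judging from pictures without total counts.
2. Count total and infected nodules separately 21 days after inoculation, because PACE mutations impair infection at either length.
3. If nodules form with the 5-kb fragment, do not call the altered segment essential for forming them.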